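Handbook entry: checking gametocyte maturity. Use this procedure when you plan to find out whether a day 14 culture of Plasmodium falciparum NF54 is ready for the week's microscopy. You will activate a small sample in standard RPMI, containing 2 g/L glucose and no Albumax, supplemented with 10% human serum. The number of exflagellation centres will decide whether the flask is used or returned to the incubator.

1. Confirm the purpose of the count. Serum causes trouble when glucose is the experimental variable, because at 10% it brings in an estimated 500 µM glucose, enough for full exflagellation in glucose-free RPMI. Those experiments need 0.1% serum in the washes and activation medium, since omitting it altogether makes NF54 erratic. A maturity check in standard RPMI requires no control of glucose.

2. Prepare the medium with the full 10% serum. This supports complete exflagellation, which is what you need to judge readiness.

3. Keep the sample warm while collecting and pelleting it, because cooling can start activation before you start the timer.

4. Resuspend it in room-temperature medium with 100 µM xanthurenic acid. The temperature drop and xanthurenic acid mimic the cues in the mosquito.

5. Count exflagellation centres at 20 minutes, using a consistent cell density so that flasks can be compared. Ignore cells that have only rounded, since they may never release gametes.

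6. Judge the flask against your usual readiness threshold, and keep 10% serum for any repeat check.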